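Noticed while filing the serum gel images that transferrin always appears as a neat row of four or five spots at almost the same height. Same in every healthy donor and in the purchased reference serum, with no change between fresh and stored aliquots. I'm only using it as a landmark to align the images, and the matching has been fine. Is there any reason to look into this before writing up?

No, that is how serum transferrin normally looks on a 2D gel, and you can go ahead and write up.

Transferrin carries two N-linked glycans with varying numbers of sialic acids. Each extra sialic acid makes the protein slightly more acidic while adding only about 0.3 kDa to a mass near 80 kDa, so the forms separate sideways at almost the same height. The form with four sialic acids normally dominates. Seeing the same row across donors, in the reference serum and after storage gives you good reason to trust it as a landmark.

For the write-up, I'd just do the following:

1. Anchor on the same spot in each image, usually the strongest, since matching software can slip by one position along a row. If that spot is saturated, a sharper neighbour gives a better centre.

2. Label the whole row as transferrin on one representative gel, and say how you assigned it, for example by comparison with a published serum map. There is no need to assign individual glycoforms.

3. Add a sentence to the methods, such as "Images were aligned using the characteristic transferrin spot train as an internal landmark."

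None of this needs another experiment, and since the matching has been fine, your existing alignments can stand.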